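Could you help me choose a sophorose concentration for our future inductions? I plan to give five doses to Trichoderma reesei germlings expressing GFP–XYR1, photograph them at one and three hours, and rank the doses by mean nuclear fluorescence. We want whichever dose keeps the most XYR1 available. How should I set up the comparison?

Brightness could rank leftover GFP. Over those hours, non-denaturing extracts of induced germlings lose full-length fusion and gain GFP-sized fragments, despite reportedly bright nuclei. Harvest every dose at both imaging times. Since extraction might cause the breakage, divide each harvest between your usual buffer and immediate hot SDS lysis, then probe both together with anti-GFP. If the SDS lanes are mostly full length at both times, rank by imaging. If they still carry prominent fragments, treat the images only as GFP signal and choose your dose by whole-cell XYR1, using the full-length band in those lanes.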